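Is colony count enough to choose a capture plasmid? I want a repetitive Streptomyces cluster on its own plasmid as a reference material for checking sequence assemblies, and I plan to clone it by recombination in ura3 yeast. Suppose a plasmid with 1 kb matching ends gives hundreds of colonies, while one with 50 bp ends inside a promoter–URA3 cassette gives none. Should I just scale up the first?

Calling those hundreds a success could mean banking empty vector, which dominates when difficult Streptomyces clusters are captured without counter-selection. If PCR shows mostly empties, combine your designs. Put the 1 kb arms outside the whole ADH1 promoter–URA3 cassette, since only about 130 bp fits between promoter and gene. Linearize at a short linker in that gap, then select for the backbone marker on 5-fluoroorotic acid. Reclosure restores URA3 and kills the cell, while capture removes it. Some background persists, so choose your reference by PCR for both ends and the middle.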